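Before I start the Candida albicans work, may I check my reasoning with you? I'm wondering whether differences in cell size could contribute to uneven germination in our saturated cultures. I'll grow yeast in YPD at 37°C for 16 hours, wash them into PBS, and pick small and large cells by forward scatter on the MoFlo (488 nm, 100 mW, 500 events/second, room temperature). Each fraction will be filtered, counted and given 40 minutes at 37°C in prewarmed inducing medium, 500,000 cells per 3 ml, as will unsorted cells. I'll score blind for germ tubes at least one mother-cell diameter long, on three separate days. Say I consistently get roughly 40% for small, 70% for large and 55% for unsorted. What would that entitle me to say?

Sorting stress is worth sizing first. Each cell spends roughly a microsecond in the beam, encountering at most about 0.1 µJ and absorbing very little, while its wall protects it against shear. Damage would need to create a 30-point gap between fractions passing through the same instrument. That is unlikely, especially as their average matches the unsorted 55%, arguing against a general sorting penalty.

Waiting lasts much longer. With gates of roughly 10–20%, collecting 500,000 cells takes about 1.5–3 hours, against 40 minutes of induction. However, saturated cells tolerate PBS well, and simultaneously collected fractions share the delay. Unsorted cells should wait alongside them.

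The scoring threshold also varies with size, but a 6 µm cell needs a longer tube than a 4 µm cell. At similar extension rates, this works against the observed difference.

The result would therefore support saying that larger, high-scatter cells form germ tubes more readily by 40 minutes, consistent with size contributing to uneven germination. It would not establish size as the cause, since small cells are probably enriched for young daughters, or show that small cells cannot catch up. Measuring mother-cell diameters in the scoring images would confirm that the gates separated individual cells by size.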